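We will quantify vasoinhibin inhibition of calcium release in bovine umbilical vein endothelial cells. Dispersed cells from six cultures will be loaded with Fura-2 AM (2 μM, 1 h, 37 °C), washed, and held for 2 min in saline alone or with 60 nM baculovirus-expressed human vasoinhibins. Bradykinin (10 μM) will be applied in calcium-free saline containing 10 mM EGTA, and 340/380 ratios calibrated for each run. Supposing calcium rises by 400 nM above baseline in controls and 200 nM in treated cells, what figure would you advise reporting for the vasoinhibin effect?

I start with what the signal represents. With calcium-free saline and 10 mM EGTA outside, influx is negligible, so the bradykinin transient reflects release from intracellular stores, set against buffering and removal. That suits the question, and rises above baseline are the right quantities to compare.

Could EGTA drain the stores before bradykinin acts? It can over prolonged exposure, but the response peaks within seconds to tens of seconds of stimulation, and a 400 nM control rise would show that the stores were well stocked. To manufacture a twofold difference, treated cells would have to spend substantially longer without calcium than controls. With matched timing, I see no reason for that.

Could the dye distort the proportion? Fura-2 ratios are nonlinear in calcium, so halving a raw ratio change would not mean halving the calcium rise. Here each run is calibrated, however, and with a typical baseline of roughly 100 nM, the peaks would be around 500 and 300 nM. Both are within the useful range of a dye whose dissociation constant is about 225 nM. An error in that constant would scale both rises equally and cancel. Leaked dye matters more in dispersed cells, but washing and a hold of only two minutes should keep its contribution small and similar in both groups.

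I would report 50% inhibition of the bradykinin-evoked rise in cytosolic calcium, calculated as (400 − 200)/400, alongside the absolute reduction of 200 nM. I would calculate the percentage within each of the six cultures and give the mean with its confidence interval. I would describe it as the effect of 60 nM vasoinhibins, after two minutes of pretreatment, on calcium mobilisation from intracellular stores by 10 μM bradykinin.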